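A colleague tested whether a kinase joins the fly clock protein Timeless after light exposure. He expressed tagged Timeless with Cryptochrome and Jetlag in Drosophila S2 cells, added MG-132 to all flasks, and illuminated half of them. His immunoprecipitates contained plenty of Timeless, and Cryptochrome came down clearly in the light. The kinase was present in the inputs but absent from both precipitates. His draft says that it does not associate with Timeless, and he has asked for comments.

The conclusion goes beyond the experiment, because no flask had fully working proteasomes. For now, the sentence should read, "Association was not detected in proteasome-inhibited cells."

The Timeless and Cryptochrome bands show that the precipitation worked, but they cannot show that other interactions survived the treatment. An inhibitor can make exactly these controls more convincing while weakening a real partner. In the case of HMG CoA reductase, MG-132 can stabilize the bait and bring down extra Insig-1 even as UBIAD1 binding drops. Treating dark and lit flasks alike does not remove the risk, as the drug could flatten the difference that light would normally cause.

I recommend the following repeat.

1. Illuminate cells without MG-132 and precipitate at several early times, probing for Timeless, Cryptochrome and the kinase. Choose a short exposure at which complexes have formed and enough Timeless remains to measure. It need not all survive.
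2. At that exposure, run four groups together: dark, light, dark with MG-132, and light with MG-132. Should resources cover only two, run the first two. Make up for weak bait with additional flasks.
3. Prepare cold, gentle lysates with ordinary protease inhibitors, keeping dark samples under red safelight. Take the IgG control from illuminated cells.
4. Make sure light increases Cryptochrome recovery. Then subtract background from each kinase band and divide by the Timeless precipitated in that lane.

If the ratio rises with light only in the absence of drug, the original treatment concealed an interaction. If the kinase stays at background throughout, the negative is much better supported.

He may well get the same answer again. The concern rests on a single unquantified observation, and how often it applies is unknown. He can also keep using MG-132 to detect ubiquitinated Timeless or to test whether its loss requires the proteasome.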